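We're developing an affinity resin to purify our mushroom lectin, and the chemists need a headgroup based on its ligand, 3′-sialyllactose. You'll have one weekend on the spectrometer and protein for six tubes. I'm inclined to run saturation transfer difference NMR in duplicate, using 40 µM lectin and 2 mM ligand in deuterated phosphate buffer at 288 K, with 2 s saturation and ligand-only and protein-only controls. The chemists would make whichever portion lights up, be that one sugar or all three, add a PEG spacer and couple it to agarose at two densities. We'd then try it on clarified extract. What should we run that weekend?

My ligand has to exchange quickly enough to carry saturation into solution. Lectins usually bind small glycans weakly, so that seems likely, and a fiftyfold excess with 2 s saturation is sensible. The controls cover direct irradiation and protein background. Overlap among the sugar protons will blur some detail, but the acetyl, sialic acid H3 and anomeric signals should help distinguish the residues.

What bothers me is the step from spectrum to synthesis. For the resin to capture anything, the portion that lights up must still bind once the rest is removed, and nothing in my plan tests that. STD reports which protons sit near the protein, not which contacts supply the binding energy. Sialic acid could dominate through its acetyl group while a dimmer galactose makes essential hydrogen bonds through hydroxyls I cannot see in D2O. I don't know that this lectin behaves that way, but if it does, both resin densities could fail, and in crude extract I would struggle to tell why. The spacer worries me less, since attachment at the reducing end follows the way natural glycans continue.

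Duplicates and one protein-only control use three tubes, leaving three to test purchasable fragments. Free sialic acid would be misleading because it is mostly the β anomer, whereas my ligand presents the α form.

I'll run the planned experiment and give the remaining tubes to the α-methyl glycoside of sialic acid, lactose and methyl β-galactoside, each at 2 mM. After recording each, I'll add 3′-sialyllactose to see whether the fragment's signal falls, as it should if they share a site. The chemists get a shortened headgroup only if that fragment binds on its own and is displaced. Otherwise they make the whole trisaccharide, with PEG on the glucose.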